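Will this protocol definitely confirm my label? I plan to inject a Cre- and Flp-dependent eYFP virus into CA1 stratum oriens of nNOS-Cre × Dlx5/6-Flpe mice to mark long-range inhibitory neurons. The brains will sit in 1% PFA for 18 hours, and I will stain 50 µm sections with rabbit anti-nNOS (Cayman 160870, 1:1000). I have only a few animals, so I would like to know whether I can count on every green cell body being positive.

**Best answer:** You can count on much better detection, but some cell bodies will stay negative. With these neurons and this antibody, drop-fixing in 1% PFA for under a day lets roughly three quarters of somata stain, whereas two days in 4% leaves only about a third detectable. Some of the remaining cells show nNOS only in their dendrites, although you can't assume that every negative soma belongs to an nNOS cell. Keep your 18-hour fix, follow the dendrites of each negative cell, and report dendrite-only staining alongside your somatic count.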